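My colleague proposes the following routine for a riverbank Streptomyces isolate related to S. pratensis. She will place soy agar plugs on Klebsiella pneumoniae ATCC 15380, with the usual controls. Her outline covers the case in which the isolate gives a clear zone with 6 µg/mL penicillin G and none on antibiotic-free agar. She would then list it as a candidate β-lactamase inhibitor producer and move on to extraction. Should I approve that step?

Approve it as written. A plate at 60 µg/mL matters when an isolate is about to be called negative, since producers such as soy-grown S. pratensis can be missed at 6. Her isolate would already have a clear, penicillin-dependent zone at the lower dose. That makes it a candidate whatever its relatives do, and retesting at 60 would not change the decision. She should go straight to checking that its methanol extract prevents nitrocefin hydrolysis by cell-free enzyme while methanol alone leaves the reaction running.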